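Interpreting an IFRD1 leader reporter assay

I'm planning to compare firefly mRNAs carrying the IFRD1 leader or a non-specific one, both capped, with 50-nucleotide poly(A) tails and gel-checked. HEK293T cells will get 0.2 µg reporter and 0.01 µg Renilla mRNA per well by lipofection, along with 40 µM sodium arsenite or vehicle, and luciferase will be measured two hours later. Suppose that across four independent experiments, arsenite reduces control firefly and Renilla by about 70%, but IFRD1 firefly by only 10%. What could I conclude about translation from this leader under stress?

Your light signal depends on how much mRNA reaches the cytoplasm, how long it stays usable, how often it is translated and how much enzyme remains active. Arsenite could affect delivery or luciferase activity, but both firefly constructs use the same delivery method and make the same enzyme, and Renilla falls similarly alongside each. Those shared effects cannot readily explain a leader-specific difference. Because RNA and arsenite arrive together, there is also no store of previously made luciferase to disguise inhibition.

The main alternative lies in the lifetime of the RNA. The IFRD1 leader contains an upstream open reading frame, and stress might protect such a message from decay, offsetting reduced translation. However, IFRD1 retains 90% of its output against 30% for the control, so this would require about a threefold relative increase in usable RNA averaged over the assay. Even with complete stabilisation by arsenite, the untreated IFRD1 message would need a half-life of roughly half an hour or less, and shorter still given gradual delivery. That is unlikely for capped, polyadenylated RNA that has never been spliced and lacks the exon junction complexes that promote efficient nonsense-mediated decay. A modest contribution is possible, but two hours leaves little room for it to dominate. Selective escape from silencing or stress granules would largely be part of staying translated, which is what you are testing.

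You can reasonably conclude that the IFRD1 leader is sufficient to make reporter translation relatively resistant to arsenite stress, with about a threefold advantage over the control. Describe this as maintained translation, since absolute output falls by 10% and the threefold rise in firefly over Renilla comes from the falling denominator. The result fits regulation through the upstream reading frame and eIF2α phosphorylation, although establishing that mechanism would take an upstream start codon mutant and a perturbation such as ISRIB.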